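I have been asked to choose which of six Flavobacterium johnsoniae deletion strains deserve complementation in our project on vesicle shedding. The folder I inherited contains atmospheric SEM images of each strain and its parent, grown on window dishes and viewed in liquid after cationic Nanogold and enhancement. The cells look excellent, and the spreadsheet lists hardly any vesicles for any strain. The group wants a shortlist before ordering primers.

Released vesicles can be nearly invisible with a gold label that shows cells perfectly, probably because their tiny surfaces collect too little metal. These uniformly low counts could therefore hide the very mutant I want. Before ranking anything, I need new dishes with the lipid itself counterstained, using a modified NCMIR protocol.

I'll book the fume hood for two days. Everything except the overnight step is at room temperature.

1. I'll fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. I'll apply 6 µM positively charged 1.4 nm Nanogold for 20 minutes, then enhance for 10.
3. I'll wash in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
4. To load the membranes with metal, I'll add 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes.
5. I'll use filtered 1% thiocarbohydrazide for 20 minutes to anchor a second coat, which is 2% aqueous osmium tetroxide for 30 minutes.
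6. I'll build contrast with 2% aqueous uranyl acetate overnight at 4 °C, then 0.4% lead citrate for 2 minutes.
7. I'll image under about 10 mg/mL glucose, which scavenges radicals, at 30 kV and up to about 20,000×.

Every treatment in steps 2 and 4–6 gets distilled water washes afterward, starting with three of three minutes each. Whether any step is dispensable is untested, so I'm keeping them all.

I won't believe a low count until purified vesicles show up, and I'll view those with and without counterstain. A stained dish of medium will teach me what precipitates look like, and negative-stain TEM can confirm budding.

Then I'll rank strains by vesicles per cell, also reporting vesicles per 100 µm². The evidence for this stain is qualitative, and I don't know what fraction it misses. I also see only material within about 2–3 µm of the film, so I'll need supernatant measurements before claiming that a candidate releases more overall.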